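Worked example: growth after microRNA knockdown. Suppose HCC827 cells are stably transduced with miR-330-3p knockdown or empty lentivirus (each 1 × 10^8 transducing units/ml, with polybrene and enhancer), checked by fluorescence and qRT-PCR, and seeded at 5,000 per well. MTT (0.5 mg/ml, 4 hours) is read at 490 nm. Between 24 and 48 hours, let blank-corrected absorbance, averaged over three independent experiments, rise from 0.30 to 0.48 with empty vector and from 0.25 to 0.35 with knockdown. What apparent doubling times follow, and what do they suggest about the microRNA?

Let's start with the fold changes over 24 hours. Empty vector gives 0.48/0.30 = 1.6, and knockdown gives 0.35/0.25 = 1.4. Assuming exponential growth, we calculate doubling time as 24 × ln 2 divided by the natural log of the fold change, giving 16.64/0.470 and 16.64/0.336 hours.

We might worry that the knockdown starts lower because fewer cells attached, but a constant difference in starting number cancels in each ratio. MTT also measures reducing activity, so knockdown could alter the signal per cell. A fixed change cancels too. To explain the whole gap, signal per knockdown cell would have to drift down by 12.5% relative to control during that day, which is possible but has no particular support in stably transduced lines. Reading at 490 nm is off the formazan peak, but it costs sensitivity equally in both groups.

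We get apparent doubling times of about 35 hours with empty vector and 49 hours with knockdown, corresponding to a roughly 28% lower net growth rate. This suggests that miR-330-3p supports the growth of HCC827 cells, although MTT alone cannot tell us whether knockdown slows division or increases death.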